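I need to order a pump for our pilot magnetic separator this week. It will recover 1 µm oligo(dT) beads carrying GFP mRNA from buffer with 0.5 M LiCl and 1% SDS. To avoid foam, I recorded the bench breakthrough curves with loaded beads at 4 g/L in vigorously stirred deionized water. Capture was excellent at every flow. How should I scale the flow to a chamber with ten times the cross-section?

Repeat the bench curves in your SDS buffer before choosing a pump. At your concentration, loaded beads in water can grow into roughly 6 µm clumps within minutes, stirring notwithstanding. Your buffer, salty as it is, should keep them near 1.1 µm, and those singles escape the magnet more readily. Probe-sonicate the feed, verify single beads microscopically, and size it every five minutes during each run, sonicating again if it drifts. Then multiply the highest acceptable flow by ten, provided the field, matrix and chamber length stay the same.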